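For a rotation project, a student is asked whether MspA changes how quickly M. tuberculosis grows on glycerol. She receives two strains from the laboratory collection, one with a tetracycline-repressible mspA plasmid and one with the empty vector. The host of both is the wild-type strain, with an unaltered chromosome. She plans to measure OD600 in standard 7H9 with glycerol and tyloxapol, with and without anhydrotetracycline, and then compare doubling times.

Question 1. Is her planned medium suitable?

Yes. Standard 7H9 misleads when MspA is expressed in a conditional ESX-5 strain. In that background, copper and zinc can each inhibit growth, even without repression, although iron is tolerated. Rescue must then be tested with neither copper nor zinc added. Her host, however, is wild type, and the drug controls only the porin. Cells with native ESX-5 tolerate MspA in 7H9, so she should use the medium as planned.

Question 2. How should she collect the data?

She should grow at least three independent starter cultures of each strain under the same antibiotic selection. She should split each one and pretreat half with anhydrotetracycline, confirming by immunoblot that MspA is present without the drug and depleted with it. Next, she should wash the cells and inoculate them at OD600 0.01 into one batch of medium, maintaining the drug in the treated cultures. Daily readings against a medium blank should continue until growth levels off, with dense samples diluted into the instrument's linear range. Cultures lacking glycerol will show whether growth depends on that carbon source. She should also check that both strains retain the lipid PDIM, since losing it changes permeability independently.

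Question 3. How should she calculate and interpret the result?

For each culture, she should plot the natural logarithm of blank-corrected OD600 against time and fit the straight portion. Its slope is the growth rate, µ, and the doubling time is ln(2)/µ. She should then compare the groups, treating each independent culture as one replicate and reporting differences with confidence intervals. A difference from the empty vector that disappears when mspA is repressed can be attributed to the porin. The treated empty-vector cultures reveal any effect of the drug itself. If the curves coincide, she can report that MspA has no detectable effect under these conditions.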